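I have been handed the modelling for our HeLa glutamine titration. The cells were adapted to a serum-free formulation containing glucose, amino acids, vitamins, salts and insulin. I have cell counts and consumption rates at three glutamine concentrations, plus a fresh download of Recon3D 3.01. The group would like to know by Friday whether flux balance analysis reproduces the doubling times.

Nothing in that recipe supplies fat, so I need to ask where the model will get its membranes. Its phospholipids use the placeholders Rtotal, Rtotal2 and Rtotal3, and nothing connects newly made fatty acids to them. If I keep the defaults, a triglyceride sink will quietly feed the cells. If I only shut it, no amount of glutamine will give growth.

My first job is therefore to build the connection. I will shut sinks and demands, permit uptake of just our ingredients and oxygen, and leave secretion alone. In the cytosol, I will reversibly combine one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, then let that interconvert with Rtotal2-CoA and Rtotal3-CoA. I must record the equal ratio as an assumption.

All four donors have to be producible, so each gets a temporary demand test, and I cannot rely on linoleate. I also want to see phospholipids and biomass made in our medium, and no ATP or carbon made without uptake. Only then will I compare doubling times. The lipid fluxes will remain unvalidated.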